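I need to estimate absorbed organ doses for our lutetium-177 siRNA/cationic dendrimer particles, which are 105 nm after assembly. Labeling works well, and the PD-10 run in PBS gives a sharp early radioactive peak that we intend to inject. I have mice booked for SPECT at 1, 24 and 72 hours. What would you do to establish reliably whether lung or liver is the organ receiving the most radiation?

Start with the injectate. That column step can aggregate electrostatic particles to micron size, and trapping in pulmonary capillaries could inflate your lung estimate.

Send the pooled peak through a sterile 0.22 µm PVDF syringe filter; about four fifths should come through. Assay the filtrate, set volume to dose per kilogram × body mass ÷ filtrate concentration, and normalize your organ curves to the filtered activity actually injected.

The lung benefit is inferred from sizing, so first verify with nonradioactive lutetium that you recover a single small population that still holds its siRNA.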